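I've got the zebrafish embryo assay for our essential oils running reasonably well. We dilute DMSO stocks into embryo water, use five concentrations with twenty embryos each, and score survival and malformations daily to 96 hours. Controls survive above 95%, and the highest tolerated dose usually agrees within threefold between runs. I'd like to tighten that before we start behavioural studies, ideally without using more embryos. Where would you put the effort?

I'd put the effort into making the exposure reproducible. Your controls are healthy, and with essential oils the likeliest source of drift is how much stays in the water, since the constituents evaporate, stick to plastic and disperse unevenly.

Use glass vials with PTFE-lined caps, keeping the volume, air headspace and embryo number fixed, for example five embryos in 10 mL. Make solutions just before use, mix them identically and renew every 24 hours. Keep DMSO constant, ideally at 0.1% or less, and use single-use aliquots from one oil batch. If you need plates for tracking individuals, pre-soak the wells with dosing solution, seal them and put controls on a separate plate, because vapour travels. If you have GC access, measure one or two major constituents in fresh and 24-hour-old solutions without embryos. A large loss means you need better sealing or more frequent renewal.

Next, look at dose spacing and analysis. The highest tolerated dose can only land on a concentration you tested, so with twofold or threefold steps, your disagreement may be just one step, decided by a couple of embryos. Space your five concentrations about 1.5-fold apart around the transition, and fit a curve for the proportion dead or malformed. Use the EC50 to compare runs and the EC10, with its confidence interval, to guide dosing. Refit your existing runs first, as they may agree better than you think.

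After that, standardise the embryos. Pool at least three clutches, spread them evenly across treatments, start at the same stage and hold the temperature steady. Score blind against reference photographs.

For behaviour, start at about a third of the EC10 and include two lower doses. Check swim bladder inflation and touch response, since subtle defects or sedation can alter swimming in otherwise normal-looking larvae. If you'll test at 120 hours, extend one tolerance run to that age.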